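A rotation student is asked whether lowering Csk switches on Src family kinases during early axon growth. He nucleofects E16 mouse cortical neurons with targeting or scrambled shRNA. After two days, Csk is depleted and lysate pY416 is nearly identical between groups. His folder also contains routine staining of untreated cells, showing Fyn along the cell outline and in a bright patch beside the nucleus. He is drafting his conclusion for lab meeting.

**1. Fyn forms a bright perinuclear patch. Why does that matter?**

Csk is recruited to the plasma membrane and is sparse near the nucleus. Perinuclear Fyn should therefore respond little to knockdown, and it probably drowns out the membrane response once everything is lysed together. Correcting for total kinase cannot undo that mixing.

**2. How should he prepare his next cultures?**

He should biotinylate the surface of chilled, intact neurons with sulfo-NHS-biotin, quench with glycine, and solubilize in 1% Triton X-100 with protease and phosphatase inhibitors. After keeping an input aliquot, he should isolate labeled proteins on streptavidin beads. Src and Fyn come along as unlabeled passengers, so SDS lysis would lose them.

**3. What would support local activation?**

Pull-down pY416 divided by input pY416, measured on one blot at fixed proportions, should be consistently higher in knockdowns than in paired controls while input stays level. Total Src and Fyn blots help distinguish phosphorylation from recruitment. Because the supporting evidence rests on one shRNA, he should confirm with another.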